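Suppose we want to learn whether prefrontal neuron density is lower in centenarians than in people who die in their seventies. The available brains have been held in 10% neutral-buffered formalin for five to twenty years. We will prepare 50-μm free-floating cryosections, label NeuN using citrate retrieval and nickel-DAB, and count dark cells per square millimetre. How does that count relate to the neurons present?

Choose mouse monoclonal Abcam ab104224, diluted 1:5,000. The reason follows from what gets counted:

Counted neurons = neurons present × fraction detected.

That fraction depends on antibody and fixation time. For rabbit ab177487, it is high at one year and near zero from five. For ab104224, it remains substantial at twenty, with some decline. A ratio between groups therefore reflects biology only when their fractions are similar.

Because laboratories get differing results, compare your longest-fixed sections with a briefly fixed control. Once neurons show abundantly in both, count age groups matched for years in formalin.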